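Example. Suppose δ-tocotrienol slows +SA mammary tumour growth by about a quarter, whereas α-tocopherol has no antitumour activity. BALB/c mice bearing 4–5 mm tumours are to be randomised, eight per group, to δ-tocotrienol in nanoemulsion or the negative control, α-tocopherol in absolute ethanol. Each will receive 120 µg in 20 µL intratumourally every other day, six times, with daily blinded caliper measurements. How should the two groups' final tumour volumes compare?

Absolute ethanol injected into tissue dehydrates cells, denatures proteins and thromboses small vessels. This is why it is used to ablate tumours. A roughly spherical tumour 4–5 mm across has a volume of about 35–65 µL, so a single 20 µL injection is around a third to over half of its volume. Six injections deliver 120 µL, about two to three times the starting volume.

Could repeated injection simply disturb both groups equally? Needle injury and fluid pressure are shared, so they should largely cancel. The solvent is not shared. An aqueous nanoemulsion is comparatively mild, whereas this much ethanol should destroy a large part of each control tumour, regardless of α-tocopherol being inactive.

The control tumours will therefore probably finish smaller than the δ-tocotrienol tumours, which keep growing at about three quarters of their usual rate. Some controls may regress, ulcerate or scab, making caliper readings unreliable, and others may regrow from a surviving rim. The exact difference is uncertain, but ablation on this scale should outweigh a modest slowing of growth. δ-Tocotrienol would then appear useless or even growth-promoting despite working as supposed. Randomisation and blinding cannot remove a bias built into the treatment itself.

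To reveal the true effect, give α-tocopherol in the same nanoemulsion, at the same volume and schedule, and ideally add an empty nanoemulsion group. Against those controls, the δ-tocotrienol tumours should show about a quarter less growth.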